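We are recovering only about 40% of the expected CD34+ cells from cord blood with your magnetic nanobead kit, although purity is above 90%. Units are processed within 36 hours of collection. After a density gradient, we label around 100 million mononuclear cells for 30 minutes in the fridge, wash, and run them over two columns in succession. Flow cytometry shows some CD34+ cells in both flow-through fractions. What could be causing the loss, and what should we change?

The likeliest cause is weak labelling, since CD34+ cells escape both columns while purity stays high. Each pass then takes its share: 65% retention twice leaves about 42%. Column overload or clogging comes next, followed by losses before the magnet.

To tell these apart, count viable CD34+ cells in the original unit, after the gradient, in each flow-through with its washes, and in the final eluate. Use counting beads, ISHAGE gating and a CD34 clone that the nanobeads don't block. Then run the first flow-through over a fresh column. If the missing cells now bind, suspect loading or flow. If they bind only after relabelling, labelling is the limit.

For the next run, check the bead dose and labelling volume against the kit instructions, counting all nucleated cells, including the nucleated red cells common in cord blood. Remove the wash supernatant thoroughly so it doesn't dilute the beads, include Fc block, and mix gently halfway through. Keep the 30 minutes at 2 to 8°C, off ice, and split a sample to compare the standard bead dose with double. If the beads are expired or may have frozen, replace them. If labelling stays weak, try pelleting the cells and repeating it with fresh beads before the first column, then recheck purity. Binding can stall with most beads still free, possibly because only some bind well.

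If the column runs slowly or the sample is clumpy, add a spin at 200 g for 10 minutes before labelling to remove platelets, and filter through 30 µm mesh just before loading. Use cold, degassed PBS with 0.5% BSA and 2 mM EDTA, and confirm the column's total cell capacity. Elute off the magnet with a firm flush, then repeat it.

If your expected number comes from whole blood, the gradient may explain much of the gap. Dilute the blood about fourfold, spin at room temperature with the brake off, collect the interface generously, and process within 24 hours where possible.

Meanwhile, keep both flow-throughs, since you can relabel them and recover cells on a fresh column. If your application tolerates lower purity, dropping the second column is the simplest way to gain yield.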